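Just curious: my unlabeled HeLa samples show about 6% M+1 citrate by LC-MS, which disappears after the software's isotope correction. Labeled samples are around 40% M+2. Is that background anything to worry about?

No, that is just what you should see. About 1.1% of natural carbon is carbon-13, and citrate has six carbons, so roughly 6% of its molecules carry one heavy atom. Its disappearance shows that the correction is working.

Your 40% M+2 is real labeling, since natural M+2 is only around 1.5%, mostly from oxygen-18. Apply the same correction to every sample, keep an unlabeled control in each batch and carry on.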